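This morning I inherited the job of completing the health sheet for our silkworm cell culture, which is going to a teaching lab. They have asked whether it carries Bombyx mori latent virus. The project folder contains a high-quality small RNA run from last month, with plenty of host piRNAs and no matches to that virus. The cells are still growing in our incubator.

I can only write "undetermined" so far. These reads reflect what the cells process, which may leave out a resident virus. Densovirus-infected mosquito cells can lack viral small RNAs entirely. I don't know whether silkworm cells do likewise, but good host piRNAs can't exclude it. I'll test our flask by RT-PCR, using DNase-treated total RNA, random primers, two viral amplicons and a host gene, plus positive, water and no-reverse-transcriptase controls. A confirmed positive means infected despite the sequencing, and only a controlled negative earns "virus not detected."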